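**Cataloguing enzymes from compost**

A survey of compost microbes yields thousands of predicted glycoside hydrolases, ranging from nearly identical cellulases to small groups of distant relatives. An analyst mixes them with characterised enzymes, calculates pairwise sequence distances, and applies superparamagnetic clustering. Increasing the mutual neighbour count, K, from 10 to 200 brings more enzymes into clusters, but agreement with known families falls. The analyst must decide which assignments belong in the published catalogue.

Deleting the late arrivals could discard mostly correct assignments while leaving most added errors behind. A larger K also connects established clusters, probably blurring their boundaries. Because this pattern is not widely tested, first count errors separately among enzymes retained, gained and lost.

To protect established clusters, work upward through K=2, 6, 20, 64 and all neighbours. After each temperature scan, fix the membership of clusters that melt without dividing. Pass only their most central members and the unassigned enzymes onward. Publish each enzyme's earliest assignment, stopping when additions become unreliable.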